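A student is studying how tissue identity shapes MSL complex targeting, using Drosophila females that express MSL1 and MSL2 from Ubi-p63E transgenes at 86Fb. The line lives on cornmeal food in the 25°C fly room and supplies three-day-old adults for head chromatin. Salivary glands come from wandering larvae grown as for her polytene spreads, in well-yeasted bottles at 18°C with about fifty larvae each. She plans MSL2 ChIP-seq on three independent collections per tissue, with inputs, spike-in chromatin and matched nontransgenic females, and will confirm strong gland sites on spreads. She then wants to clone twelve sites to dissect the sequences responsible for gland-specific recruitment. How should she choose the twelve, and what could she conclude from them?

The twelve sites will only be informative if their gland preference comes from the tissue. Polyteny is an obvious worry, since gland nuclei carry roughly a thousand genome copies, but inputs largely correct for uneven replication. Nontransgenic females expose antibody background, and the shared 86Fb insertion removes differences in transgene position.

Rearing temperature is harder to dismiss. The glands develop at 18°C and the heads at 25°C, a gap that roughly doubles development time and could plausibly alter Ubi-p63E output, roX RNA supply or chromatin state. MSL targeting depends on dose, with scarce complex confined to the strongest sites. In a simple binding model, doubling the free complex takes a weak site from 10% to 18% occupancy, but a strong one only from 90% to 95%. A modest temperature effect could therefore create a reproducible set of apparently tissue-biased peaks, although its size and direction here are uncertain. Spike-ins would faithfully preserve that difference, and spreads from 18°C larvae would confirm it. The cool rearing helps chromosome morphology, which ChIP does not need.

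She should grow the ChIP larvae at 25°C, at the same low density, and blot both tissues for MSL1 and MSL2 relative to histone H3. The twelve should be sites enriched in all three gland collections, absent from nontransgenic controls and unbound in heads, even where shared sites of similar gland strength remain clearly bound. If the fragments reproduce that preference at a common landing site, and mutations abolish recruitment, she can conclude that they carry sequences directing recruitment in larval glands over adult heads in these females. Tissue and developmental stage would remain entangled, and if glands contain substantially more MSL protein, the fragments may simply be weak sites responding to a higher dose.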